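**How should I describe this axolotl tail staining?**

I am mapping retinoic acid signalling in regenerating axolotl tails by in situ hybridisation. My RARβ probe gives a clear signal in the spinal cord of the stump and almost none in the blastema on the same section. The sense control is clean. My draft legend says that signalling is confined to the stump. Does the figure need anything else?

**Best answer:** It needs evidence that your readout can detect retinoic acid (RA) in the blastema. Stump staining cannot supply that, because a target gene can respond well in one tissue and poorly in its neighbour. In the late chick tailbud, for example, RARβ is faint despite active signalling, which Crabp2 reveals. Their response elements differ (DR5 for RARβ, DR1/DR2 for Crabp2), though that has not been proved to be the cause.

Probe for targets with different elements, including Crabp2. Then treat matched regenerates with vehicle, RA receptor antagonists or a synthesis inhibitor, choosing doses that leave the tissue healthy. Develop all the slides together and score the blastema itself. Keep any target whose staining there falls when signalling is blocked. Adding RA is a useful extra test, but induction alone does not show what drives normal expression. Raldh2 and Cyp26 stains will help you locate sources and sinks.

Crabp2 is only a candidate in axolotl and could have its own blind spots. If nothing passes, write "RARβ was barely detected in the blastema" and leave RA activity unresolved.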